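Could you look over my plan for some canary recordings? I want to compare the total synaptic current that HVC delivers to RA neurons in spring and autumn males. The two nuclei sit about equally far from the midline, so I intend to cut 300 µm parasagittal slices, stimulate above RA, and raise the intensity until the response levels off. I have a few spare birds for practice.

Use those birds to choose your cutting plane. Axons can leave the plane their nuclei share, and severing them shrinks your plateau. Cut one hemisphere flat. Glue the other medial face down on a 26° ramp, dorsal edge downhill. That angle comes from zebra finches, where the evidence is thin, so canaries may need another. Compare maximal evoked currents under identical conditions: a higher plateau with similar single-fiber currents means more inputs survived. Try neighboring angles, check the best one in both seasons, and then hold it fixed.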